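Can an inhibitor create some of the thing being counted? Mirin prevents the breakdown of DNA replication forks that have backed up, so their return under the drug is read as evidence of breakdown. However, it also affects a rival restart pathway, and possibly makes additional forks back up. In general, a treatment difference includes everything that the treatment alters.

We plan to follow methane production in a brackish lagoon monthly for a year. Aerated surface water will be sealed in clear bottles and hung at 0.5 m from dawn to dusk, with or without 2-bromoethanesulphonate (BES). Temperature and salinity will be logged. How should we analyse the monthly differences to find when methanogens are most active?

Every point on that seasonal curve would come from a single blocker. If a side effect varies over time, it can draw a pattern of its own.

- Methane accumulation corresponds to the fork count.
- Stopping methanogens corresponds to stopping breakdown.
- Provoking other methane production corresponds to making additional forks, except that it would conceal the intended effect instead of exaggerating it.

In sunlit, oxygenated lakes, BES sometimes multiplies methane production without detectable methanogen activity, and the response varies within a lake. Lagoons may do the same. A month with no difference could then be one in which stimulation offsets inhibition.

Plot the control rate minus the BES rate as the net BES effect, keeping negative values, which, if significant, would reveal stimulation here. Use two-sided tests and no fixed correction. On every date, measure genes and transcripts of the methanogen marker mcrA in untreated bottles at dawn and dusk, and claim an active season only where those data support it.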